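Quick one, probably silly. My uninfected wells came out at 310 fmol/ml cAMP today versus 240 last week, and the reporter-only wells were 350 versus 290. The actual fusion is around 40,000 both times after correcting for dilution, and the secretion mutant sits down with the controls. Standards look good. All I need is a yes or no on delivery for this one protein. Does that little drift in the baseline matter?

Yes, your protein is delivered, and no, the drift doesn't matter. The fusion is more than 100 times above the reporter-only control in both runs, and the secretion mutant sits at background, which shows that the signal depends on the secretion system.

A shift of 60 to 70 fmol/ml is ordinary variation between days, and both controls moved together. Report each run against its own controls and carry on. If this is going into a paper, add a third independent run and a blot showing that the mutant makes the fusion, if you haven't already, and plot the values on a log axis so the controls are visible.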